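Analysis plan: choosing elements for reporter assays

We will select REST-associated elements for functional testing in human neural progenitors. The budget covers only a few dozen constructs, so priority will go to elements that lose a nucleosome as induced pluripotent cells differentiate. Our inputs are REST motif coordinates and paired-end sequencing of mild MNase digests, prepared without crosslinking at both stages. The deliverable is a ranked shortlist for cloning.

Ranking by loss of 130–200 bp coverage could spend our constructs on sites that merely lose REST, because occupied motifs can generate fragments of approximately 122–137 bp or somewhat longer.

We will therefore score that short class independently and describe surrounding nucleosomes with linker-retaining fragments of 162–188 bp. The 147 bp class, spanning 138–161 bp, will be withheld. Since not all labs see the same pattern, a length-by-position map from the more strongly bound stage must first confirm that central fragments fade below our long window. Otherwise we will adjust it.

Matched digests will be processed identically, with midpoints binned at 10 bp, smoothed over three bins and expressed relative to the regional mean. Elements will be grouped by their bound-stage central signal and compared across stages. Those with altered long-fragment profiles will rank first, provisionally, because these profiles report positioning rather than absolute loss.

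Elements losing only short fragments will remain unassigned. Before cloning, REST ChIP at each stage will test factor departure, and H3 ChIP under mild and heavier digestion will test for histones, including fragile nucleosomes like those suspected at CTCF sites.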